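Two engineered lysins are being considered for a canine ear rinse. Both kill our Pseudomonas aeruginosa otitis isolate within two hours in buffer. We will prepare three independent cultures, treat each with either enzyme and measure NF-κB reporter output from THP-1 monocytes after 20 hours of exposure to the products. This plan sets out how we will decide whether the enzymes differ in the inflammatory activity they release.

The enzymes will be compared on unfiltered material. Sterilizing it through a 0.22 µm membrane could flatten a severalfold response, so an apparent advantage might reflect only whose debris is more easily retained. Lysin-bound aggregates are the proposed cause, but neither the mechanism nor its generality is established, and we will assess each enzyme separately.

Sterility will be judged by culture. We will plate 100 µL per fraction after neutralizing the enzyme and incubate at 37°C for 24 hours, giving a detection limit near 10 CFU/mL. Any colony will trigger a fresh preparation with stronger treatment or a smaller inoculum.

Each preparation will supply whole lysate, unfiltered supernatant and a matched filtrate, the last for diagnostic use only. With signals expressed as multiples of vehicle, the proportion removed will be (supernatant − filtrate) / (supernatant − 1). We will compute it only for clearly active supernatants within the linear range. If the equivalent calculation shows a centrifugation loss for either enzyme, both will be compared as whole lysates.

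Low signals accompanied by reduced monocyte viability will not be interpreted as low inflammatory activity.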